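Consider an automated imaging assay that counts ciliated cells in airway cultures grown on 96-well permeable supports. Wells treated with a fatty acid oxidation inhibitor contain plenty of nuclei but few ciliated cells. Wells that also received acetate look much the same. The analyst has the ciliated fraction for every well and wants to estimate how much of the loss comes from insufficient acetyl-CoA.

A count from a doubly treated well reflects both what the supplement repairs and what it suppresses. Acetate or citrate at 5 mM can prevent airway differentiation despite pH matching, conceivably through feedback on fatty acid oxidation.

Let V, I, S, and B be mean log ciliated fractions for vehicle, inhibitor, supplement alone, and both. The deficit is V − I, so the recovered share is (B − I)/(V − I). A perfect bypass removes the inhibitor's effect but leaves the supplement's, making B approximately S. Substitution gives a ceiling of about (S − I)/(V − I).

As S approaches I, that ceiling vanishes, however much acetyl-CoA arrives. Therefore, image supplement-only wells before assaying metabolites, and titrate down if they lose cilia.

The shortage hypothesis also predicts that cutting cytosolic supply will reproduce the defect. Test this by inhibiting SLC25A1 and ATP citrate lyase individually. Ciliation can decline, but not every laboratory sees this. Establish depletion on your own plates, and try knockdown or BMS-303141, before trusting unchanged counts.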